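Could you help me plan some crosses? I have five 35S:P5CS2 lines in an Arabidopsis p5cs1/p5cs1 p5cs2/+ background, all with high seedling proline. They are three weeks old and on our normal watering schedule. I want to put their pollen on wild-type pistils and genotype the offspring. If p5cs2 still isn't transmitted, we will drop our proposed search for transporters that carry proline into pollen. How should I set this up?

First make sure the fathers have proline in their flowers. Expression from 35S:P5CS can fade around flowering, apparently through silencing, so you could abandon the project without ever having supplied proline. Keeping only stable lines may leave you no fathers.

When flowering begins, start watering with 100 mM NaCl (5.84 g per liter) twice weekly, and continue to the end. This can restore floral proline without noticeably aggravating the pollen defect. Keep treated and untreated sets of transgenics, untransformed mutants and wild type. Reduce the concentration if treated wild-type pollen looks abnormal.

The regime rests on one group's work, so assay at least three inflorescence samples per set. Proceed when treated transgenics clearly surpass treated mutants and come close to untreated wild type.

Cross using flowers formed during treatment. Expect almost no p5cs2 transmission without rescue and half with full rescue. Even then, a negative should not end your project, since floral proline may never reach the grains. Test a tapetum driver first, with pollen-specific expression as your positive control.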